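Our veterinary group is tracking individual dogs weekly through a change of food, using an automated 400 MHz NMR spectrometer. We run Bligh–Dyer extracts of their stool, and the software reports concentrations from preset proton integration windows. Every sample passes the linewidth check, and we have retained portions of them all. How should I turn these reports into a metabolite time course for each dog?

Stool spectra arise from small metabolites plus, probably, macromolecules that survive extraction. The resulting broad background at 1–5 ppm can change weekly, inflating integrals and imitating trends despite good linewidths.

Overlay each dog's spectra at the same scale. If the baselines are raised or separate, put all retained portions through 3 kDa filters, prerinsed ten times, at 14,000 × g for 30 minutes at 4 °C. Remeasure, confirm that the baselines converge, and plot those concentrations. Absolute accuracy remains unproven, so check essential metabolites by standard addition.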